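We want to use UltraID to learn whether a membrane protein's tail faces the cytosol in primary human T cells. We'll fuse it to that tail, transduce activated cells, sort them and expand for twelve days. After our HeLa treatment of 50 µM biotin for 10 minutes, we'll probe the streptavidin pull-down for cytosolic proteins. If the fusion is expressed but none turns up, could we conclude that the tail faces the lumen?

Your conclusion would rest on an absence, under one condition worked out in another system. When a test is only strong enough for a ready responder, a weaker response cannot be told from no response. The enzyme CaMKII is a good example: a spin that pellets clusters of its alpha form leaves most beta clusters suspended, probably because they are smaller or less dense, and beta is wrongly thought not to cluster.

Your equivalent of that gentle spin is the HeLa pulse. In expanded primary T cells it can give no detectable labeling, whichever way the enzyme faces. Competition for biotin is a proposed but untested reason. You could thus assign a cytosolic tail to the lumen.

These cells can require up to ten times the biotin, and hours instead of minutes. Begin with 500 µM for 16 hours at 37°C, keeping their normal biotin-containing medium, and wash well so that free biotin doesn't occupy the beads. Run cytosolic GFP-UltraID alongside, and test both fusions with and without added biotin. Treat a blank as support for a luminal tail only if that control clearly labels your cytosolic markers and your own fusion is demonstrably active under those conditions.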